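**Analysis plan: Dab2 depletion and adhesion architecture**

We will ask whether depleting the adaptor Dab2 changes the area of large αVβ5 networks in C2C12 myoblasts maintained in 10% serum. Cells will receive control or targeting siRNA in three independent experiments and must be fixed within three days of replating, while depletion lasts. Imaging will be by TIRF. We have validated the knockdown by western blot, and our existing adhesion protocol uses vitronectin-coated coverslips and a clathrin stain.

**Substrate.** We will replace vitronectin with fibrillar collagen I. Large networks take about ten days to develop on vitronectin, well beyond our depletion window, whereas collagen supports them within one to three days. We will retain serum and will not substitute a dilute acidic collagen coating, because the mechanism is unknown.

**Preparation.**

1. Chill the reagents and coverslips. On ice, combine eight volumes of rat-tail collagen I (3–4 mg/mL) with one volume of 10× DMEM.
2. Add one volume of 10× reconstitution buffer, giving about 26 mM sodium bicarbonate and 20 mM HEPES, and confirm a pH near 7.4.
3. Centrifuge at 9,000 g for 3 minutes at 4 °C.
4. Spread very thinly with a pipette tip, since TIRF penetrates only 100–200 nm.
5. Hold on ice for 5 minutes, then polymerize for 30 minutes at 37 °C in 5% CO₂.
6. Seed onto the wet coating and fix after 48–72 hours.

**Pilot.** Collagen's speed advantage has not been rigorously quantified. We will first score the fraction of cells with networks on both coatings at 24, 48 and 72 hours, then choose one fixation time.

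**Primary outcome.** We will measure network area per cell, segmenting interconnected structures that contain αV and stonin1 but lack paxillin and vinculin. Integrin alone would also capture focal adhesions. We will stain αV because reliable antibodies against mouse β5 are scarce. Conditions will be compared using the means from each independent experiment.

**Secondary outcome.** Clathrin coverage will equal clathrin-positive area inside the network mask divided by total network area. Most of a network is expected to lack clathrin, so a clathrin outline could mistake plaque loss for network loss.

**Controls.** Matrigel should suppress networks while preserving coated pits, and β5 depletion should leave stonin1 diffuse.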